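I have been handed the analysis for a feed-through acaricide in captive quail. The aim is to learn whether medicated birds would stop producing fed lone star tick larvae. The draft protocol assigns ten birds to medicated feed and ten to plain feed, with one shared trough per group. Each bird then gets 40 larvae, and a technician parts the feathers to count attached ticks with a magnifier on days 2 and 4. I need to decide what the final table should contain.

These are larvae among feathers, so the technician will miss many that go on to feed. Killed larvae may also stay anchored, and newly spotted ones will replace those that left. I could see no decline on a bird that is shedding fed ticks, and I would give the feed too much credit.

I therefore need each quail caged alone over water after infestation. We will search twice daily from the first day until feeding ends, and at least through day 4, separating replete larvae from flat ones. My table will give 100 × (C − T) / C, using mean replete larvae per control bird (C) and medicated bird (T). About eight weeks later I will add the same calculation for nymphs.

With a shared trough, one timid bird could produce all the survivors, so I want individual yields and plasma drug levels. I will verify that every control yields replete larvae and compare overall recovery between groups. I do not know how large the counting bias is in birds, but calculating efficacy both ways will show me.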